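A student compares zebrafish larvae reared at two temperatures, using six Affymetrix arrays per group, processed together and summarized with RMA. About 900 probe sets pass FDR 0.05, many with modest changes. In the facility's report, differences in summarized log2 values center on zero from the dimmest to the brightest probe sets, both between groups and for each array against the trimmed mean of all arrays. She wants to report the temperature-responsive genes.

**Question 1. When can many modest hits be a product of normalization?**

This happens when summarized values retain a skew that depends on intensity, which seems more likely when regulation goes mainly in one direction. Plots of difference against average then tilt or bend, and unchanged genes with little variance reach significance by following the curve.

**Question 2. Does that explanation fit these larvae?**

It does not. The facility examined the values after summarization, and the differences sit at zero across the whole intensity range, for individual arrays as well as group means. Lowess curves fitted to a rank-invariant gene set would have almost nothing to subtract. She should use the RMA matrix as it stands.

**Question 3. How should she finish?**

She should carry on with the standard analysis, using a moderated t-test for each probe set and Benjamini-Hochberg adjustment at her chosen FDR of 0.05. Her table should give gene annotations, log2 fold changes and adjusted p-values. The modest changes belong in it, and she can use effect size and biological relevance to select genes for follow-up.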